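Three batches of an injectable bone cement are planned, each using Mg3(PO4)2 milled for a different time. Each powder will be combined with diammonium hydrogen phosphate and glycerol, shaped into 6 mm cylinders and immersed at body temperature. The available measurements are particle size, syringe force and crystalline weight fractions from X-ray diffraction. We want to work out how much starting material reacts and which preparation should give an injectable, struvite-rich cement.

Begin with the water balance. Each magnesium atom ending up in struvite needs six crystal waters, while one in dittmarite needs only one. The paste starts without water, so everything depends on exchange with the bath.

Finer grains offer more surface, but probably also create narrower pores and an early skin. Restricted water then favours dittmarite, even in small cylinders. Fine milling can therefore remove nearly all the struvite with no gain in reaction. It follows that the base powder should be coarse: sieve below 355 µm, dry-mill for about an hour and confirm roughly 13 µm by laser diffraction in isopropanol.

Next consider flow. Liquid must fill the voids before it can lubricate, and mixed sizes leave less void space. This probably explains why a 3:1 coarse-to-fine blend can inject more easily than either powder alone. If needed, prepare the 3–4 µm portion separately in ethanol and dry it. Fix salt content and loading, for example at 20% of powder mass and 2.95 g/mL, then select the fewest fines giving acceptable cohesion and plateau force in the intended syringe.

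Finally, derive conversion. Bound water adds mass and dilutes the residual powder, but magnesium atoms can be counted. Obtain Rietveld weight fractions w at three and seven days, and divide by molar masses:

P = w(struvite)/245.4 + w(dittmarite)/155.3 + w(newberyite)/174.3

R = w(residual powder)/262.9

Each product contains one magnesium and the reactant contains three, so conversion is P/(P + 3R), ignoring amorphous material. Report struvite alongside it, because equal conversions can conceal very different hydrates. Measure force and phases again after storage, since both can drift; excluding moisture may help.

This argument is inferred from limited evidence, and milling changes crystallinity too. It establishes nothing about sizes above 13 µm, water-mixed cements or biological benefit, so let your own measurements settle the choice.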